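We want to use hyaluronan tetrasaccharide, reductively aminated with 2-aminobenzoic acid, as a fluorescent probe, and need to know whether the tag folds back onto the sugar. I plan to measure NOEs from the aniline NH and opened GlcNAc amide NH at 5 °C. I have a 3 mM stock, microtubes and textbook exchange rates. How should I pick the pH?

**Reply.** Your only guide describes other compounds, and a borrowed reference pulls predictions toward its own values. Fish dated against coral radiocarbon, for instance, come out too young when the coral reads higher than local fish. Your textbook will point to pH 7.5 to 8, below this linker's optimum, where NOEs weakened by exchange could be misread as an extended tag.

Expect the best results nearer pH 9.4, the value reported for this molecule, where the amide survives despite generic predictions. Locate your own optimum with 1D spectra at 5 °C in 95% H2O/5% D2O, spanning pH 6 to 10 and sampling densely above 8.5. Maximize the weaker NH signal. Then check proton and carbon shifts against pH 6 before assuming that the probe has the same shape in a neutral assay.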